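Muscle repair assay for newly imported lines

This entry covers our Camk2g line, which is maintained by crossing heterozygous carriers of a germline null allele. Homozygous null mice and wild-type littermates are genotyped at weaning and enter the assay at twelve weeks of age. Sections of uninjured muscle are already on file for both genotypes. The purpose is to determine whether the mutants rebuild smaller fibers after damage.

1. Confirm the allele type. After tamoxifen-induced deletion, CaMKII can linger in quiescent satellite cells, which calls for a depletion injury before the test injury. These germline nulls never had a working gene, so there is nothing to clear.
2. Injure both genotypes once with cardiotoxin, because the first repair already proceeds without CaMKIIγ in the mutants.
3. Collect at day 14 and measure fiber areas across complete sections, to avoid biased field selection.
4. Compare per-mouse means alongside the uninjured values, since lifelong loss could alter starting size.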